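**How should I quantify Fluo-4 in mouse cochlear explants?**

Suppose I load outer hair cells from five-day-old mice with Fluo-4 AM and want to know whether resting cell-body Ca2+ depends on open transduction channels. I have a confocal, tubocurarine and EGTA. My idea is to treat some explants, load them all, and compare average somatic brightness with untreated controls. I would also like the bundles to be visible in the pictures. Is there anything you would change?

**Best answer:** Load before treating, and measure the two halves of the soma separately.

In hatchling chick cochlea, breaking tip links before loading roughly halves bundle and lower-soma fluorescence. The punctate zone under the cuticular plate appears to remain bright, though support for that is limited to example images and profiles through individual cells. Dye trapped in mitochondria and endocytic compartments is the probable cause, but saturation or locally sustained Ca2+ could look identical. If your cells have such a zone, whole-soma averages could dilute the effect. Whether mice behave this way is an open question, which you can answer as follows.

1. Load with 10 µM Fluo-4 AM for 15 minutes at room temperature, then wash for at least 15 minutes. This seems to trap less dye than 37°C, by an unknown margin. Look for diffuse lower-soma fluorescence, and don't be surprised by apical puncta.
2. Take your bundle pictures separately. Gain high enough for bundles saturates the soma, so turn it down for measurements.
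3. Draw a box over the lower half as your starting region. It says nothing about apical cytosol.
4. Plot bundle-to-base profiles in several cells per group. If puncta reach past halfway, lower the box's top edge. This adjustment hasn't been tested, so confirm that the smaller box still responds.
5. Image the loaded cells, then apply either 100 µM tubocurarine or 5 mM EGTA in Ca2+-free solution for 5 minutes. After EGTA, restore normal Ca2+. Reimage the same cells at unchanged settings. Treating first would leave reduced uptake as a possible reason for dimming.
6. Run a sham alongside, and calculate (before − after)/before for the upper, lower and whole soma.

Compare those drops with the sham. If neither half dims, check transduction and loading before continuing. If both dim equally, use your whole-soma average. If the lower half dims more, measure there.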